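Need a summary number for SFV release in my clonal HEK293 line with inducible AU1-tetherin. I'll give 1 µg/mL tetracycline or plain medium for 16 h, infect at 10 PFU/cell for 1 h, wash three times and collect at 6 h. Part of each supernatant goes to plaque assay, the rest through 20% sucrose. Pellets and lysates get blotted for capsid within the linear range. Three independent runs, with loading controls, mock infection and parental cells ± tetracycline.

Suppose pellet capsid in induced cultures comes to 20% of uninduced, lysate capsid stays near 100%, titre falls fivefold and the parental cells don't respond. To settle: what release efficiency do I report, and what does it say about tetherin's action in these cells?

The pellet blot responds to capsid protein that has left the cells and sediments through sucrose. This should be mostly virions, although leftover inoculum or nucleocapsids from broken cells could contribute. Three washes and a 6 h harvest, before extensive cell death, make both small relative to new virus. A background common to both cultures would also shrink the apparent inhibition. The matching fivefold fall in titre supports a real loss of free virions, with infectivity per unit of capsid essentially unchanged.

Less virus could also appear if induction reduced entry or viral protein synthesis. However, explaining a fivefold fall that way would require a large drop in lysate capsid, and none is seen. The unresponsive parental cells exclude tetracycline itself. If tetherin had no effect on exit, pellet and lysate would move together and their ratio would stay near the control value. Retained virus need not visibly raise the lysate signal, because most capsid is still cell-associated at this time.

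Induction may produce more tetherin than an interferon response would. That could matter when extrapolating to endogenous tetherin, but the question concerns these cells at this expression level, so it changes neither the calculation nor the conclusion.

Release efficiency is pellet capsid divided by lysate capsid, normalised to uninduced cultures, giving 0.20/1.00. The figure to report is therefore about 20% of the uninduced control, equivalent to an 80% or fivefold reduction at 6 h, calculated within each run and given with the spread across runs. This is a relative efficiency, rather than the fraction of all capsid released. Induced AU1-tetherin inhibits a late step in SFV exit in this line without appreciably reducing capsid production or the infectivity of escaping particles. That fits retention of virions at the cell surface, although these measurements do not directly show tethering.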